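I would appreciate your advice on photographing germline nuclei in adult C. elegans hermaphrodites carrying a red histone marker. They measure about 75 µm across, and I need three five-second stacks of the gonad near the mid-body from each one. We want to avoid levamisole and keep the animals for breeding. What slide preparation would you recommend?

Mix 30 µm polystyrene beads into cold 30% w/v Pluronic F127, add it around the worms, and press the coverslip onto the beads before it gels. This flattens your adults to 40% of their diameter, providing the friction that limits body movement to 1–2 µm per stack. Gel alone permits approximately 120 µm, and even 40 µm spacers permit approximately 24 µm, several nuclear widths. Release them with buffer within ten minutes and they should recover well. Reports from different labs disagree, so confirm stillness with a quick time-lapse.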